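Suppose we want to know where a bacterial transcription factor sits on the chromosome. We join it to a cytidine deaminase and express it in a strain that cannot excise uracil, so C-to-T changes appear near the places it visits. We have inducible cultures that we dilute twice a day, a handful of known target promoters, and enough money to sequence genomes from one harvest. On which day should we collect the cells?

Most people choose the last day, reasoning that mutations are inherited and must pile up. That forgets that the cells carrying them have to compete. Edits in promoters and genes can slow growth, and even a harmless edit loses ground if its carrier is damaged elsewhere. Editing can therefore peak after about a day and then fall at every target you follow, with inducer still present and dilutions kept mild. Selection is the likely explanation, although it is unproven.

So measure your harvest time. Induce at an OD600 near 1.0, and dilute fivefold into fresh inducer every 12 hours, which lets replication fix edits while limiting competition. Freeze pellets at 12, 24, 36 and 48 hours. Sanger sequence several strong and weak targets, and score the most edited base in each. Then send the pellets from the peak for genome sequencing.

If you cannot run that pilot, collect at 24 hours and expect less signal afterward. And whenever you change the host, deaminase or growth regime, measure again, because the peak may move.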